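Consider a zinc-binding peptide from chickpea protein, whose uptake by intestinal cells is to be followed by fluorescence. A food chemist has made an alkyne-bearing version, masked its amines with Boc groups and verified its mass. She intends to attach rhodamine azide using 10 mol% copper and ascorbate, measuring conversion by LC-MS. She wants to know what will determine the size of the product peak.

Product formation requires available copper. For one-to-one binding with excess peptide P, the unbound copper fraction is approximately 1/(1 + K[P]), where K is the association constant. Peptide outnumbers copper tenfold, so tight binding leaves almost none. Boc masks only amines, so K may stay large and no product may form. Therefore supply a competing ligand that keeps copper active from the start, trying 0.2 equivalents each of premixed copper(I) iodide and 2,2′-bipyridine, with 0.4 of ascorbate. This mechanism is inferred and outcomes vary, so compare conversion with and without ligand.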